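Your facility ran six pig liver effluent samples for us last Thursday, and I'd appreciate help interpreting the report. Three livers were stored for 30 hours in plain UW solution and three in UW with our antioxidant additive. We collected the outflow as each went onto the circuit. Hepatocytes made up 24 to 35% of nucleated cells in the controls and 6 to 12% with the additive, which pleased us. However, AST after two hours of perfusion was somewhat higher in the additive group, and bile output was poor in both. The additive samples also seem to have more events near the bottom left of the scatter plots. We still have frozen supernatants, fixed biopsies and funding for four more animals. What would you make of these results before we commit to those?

I wouldn't claim protection yet. The first outflow can rank injury backwards, because badly injured hepatocytes may fragment or detach only later. That applies to rats and is uncertain in pigs, but it fits your higher AST, poor bile and extra low-scatter events. Extra leukocytes could also lower the percentage, and three livers per group can't establish harm.

Hold the four animals. Ask us to reanalyse the files for debris and, if volumes or beads allow, absolute counts. Run additive-containing UW alone to exclude precipitate. Measure AST and LDH in the supernatants, spiking a control with additive to check interference. Most importantly, have the biopsies scored blind for necrosis and endothelial loss.

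If the additive livers look no better, revisit the dose first. If they look better, or both groups are devastated, try two pairs at 12 to 18 hours, since 30 may overwhelm any benefit. Sample both the first outflow and the mixed recirculated perfusate at the end, and check which tracks AST and histology.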